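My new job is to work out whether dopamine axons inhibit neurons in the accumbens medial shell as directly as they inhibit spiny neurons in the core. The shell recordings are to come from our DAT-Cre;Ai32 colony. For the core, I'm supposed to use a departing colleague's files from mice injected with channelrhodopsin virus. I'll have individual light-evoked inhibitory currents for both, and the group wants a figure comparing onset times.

As planned, region and expression route would change together. These currents start later in Ai32 mice than in injected mice, and that holds in accumbens as well as dorsal striatum. A slower shell response could be entirely technical. Less channelrhodopsin in the reporter is the likeliest reason, although I can't exclude either route changing the terminals themselves.

So what I need most is core spiny neurons from the Ai32 colony, ideally in the same slices as my shell cells. They give me a known direct connection with the right route. Reproducing my colleague's settings wouldn't be enough.

I still need uniform conditions for my own cells. I'll use full-field 473 nm pulses, 1 ms long at 5 mW/mm², once every 30 seconds, with the bath at 32–34°C. NBQX and R-CPP at 10 μM each will block fast glutamate transmission, and 3 μM CGP55845 will block GABA-B modulation. That is simply a usable protocol, and others may do as well.

Next I'll mark current onset relative to flash onset, sweep by sweep, because an averaged trace hides the variability. Each cell gets a mean latency and a standard deviation for jitter. I'll compare shell with core on each measure separately and count failures. Similar jitter between routes is known only for dorsal striatum, so I won't assume it here. Even tiny jitter would leave room for a fixed delay.

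If shell cells match my core cells and have low jitter, I can say the timing supports direct transmission, though it doesn't prove it. If they lag, scatter and drop out, I'll consider marginal activation or an intervening neuron, starting with a range of light powers. Lateness alone won't persuade me of another synapse.

The inherited files can still contribute to amplitude, kinetics and rundown, which are similar between routes. The onset figure will compare Ai32 shell with Ai32 core, and the viral latencies will get their own panel.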